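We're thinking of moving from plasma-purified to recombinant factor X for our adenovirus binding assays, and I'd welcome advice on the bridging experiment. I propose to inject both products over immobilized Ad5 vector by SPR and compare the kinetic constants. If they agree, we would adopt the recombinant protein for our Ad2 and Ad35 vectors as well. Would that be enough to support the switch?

A sensorgram comes from one particular preparation contacting one particular capsid, so agreement on Ad5 won't carry over automatically. Commercial plasma factor X can perturb SPR on certain adenovirus types. The scant evidence covers species C and a single vendor, so you must test recombinant protein and Ad35 yourself.

Divide each product in two. Treat one share with GGACK at a final 125 µM for 30 minutes on ice, and take the other through a mock incubation. GGACK inactivates factor Xa, a suspected but unconfirmed cause. Dialyze the four shares separately, and the vectors too, at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Quantify factor X at 280 nm, then run repeated injections on fresh surfaces of all three types.

Where both shares behave badly, examine remaining protease activity, aggregation and the surface. Where they give steady but conflicting curves, leave the affinity open, since treatment could affect binding. Bridge the products where the shares are steady and match. If only treated shares run properly, do the entire bridging experiment with treated protein.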